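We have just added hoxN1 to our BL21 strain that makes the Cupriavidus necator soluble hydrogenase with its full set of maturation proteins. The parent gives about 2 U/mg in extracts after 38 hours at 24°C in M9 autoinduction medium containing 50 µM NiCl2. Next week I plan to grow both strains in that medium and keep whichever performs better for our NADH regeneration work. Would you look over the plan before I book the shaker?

Compare the strains across a range of nickel doses, with 1 µM as your provisional choice. HoxN1 can double or triple activity, but with it present, 25–100 µM tends to depress activity and growth. Testing only at 50 µM could make you discard the better strain.

Give each strain 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three flasks per dose and matched harvest times. Record culture density, break the cells under argon with 50 mM succinate, and follow H2-driven NAD+ reduction with 5 µM NADH present. Then compare each strain at the lowest dose that gives its peak activity. Aim for roughly 4–7 U/mg with HoxN1.

The parent probably needs just 1 µM as well. More nickel partly rescues strains lacking HypA and HypB, but it cannot stand in for a permease.

Do keep the high doses as a check, because experience varies among labs. For unexplained reasons, the IPTG-induced regulatory hydrogenase can improve all the way to 100 µM even with a transporter.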